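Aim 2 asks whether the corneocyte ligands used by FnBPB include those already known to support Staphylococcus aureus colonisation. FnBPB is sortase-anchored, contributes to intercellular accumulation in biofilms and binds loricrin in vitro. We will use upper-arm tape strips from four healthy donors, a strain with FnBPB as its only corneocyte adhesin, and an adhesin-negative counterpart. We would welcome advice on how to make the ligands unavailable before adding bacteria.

Reviewer's comment: The natural choice would be the adhesin's own binding domain, but this adhesin also has a role in attaching bacteria to their neighbours. A protein with both abilities may behave like double-sided tape, covering a surface while presenting another sticky face. FnBPB domain lodged on a corneocyte could engage bacterial FnBPB, making important ligands appear dispensable.

Although that picture remains a hypothesis, pretreatment with this domain can produce aggregates and no net inhibition, and it needs no added zinc to do so. I would therefore occupy the ligands with the N2N3 domain of ClfB, another loricrin-binding adhesin.

Divide each donor's material among ClfB domain, FnBPB domain, nonbinding ClfA domain and buffer. Give the proteins 40 minutes at room temperature at 6 µM, wash, and add bacteria for an hour at 37 °C, using your negative strain for background. Inhibition by ClfB with none by ClfA would support overlapping ligands, without identifying any single one. Have a blinded observer examine at least ten cells per condition per donor, recording how many bacteria adhere and how many of those lie in aggregates.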